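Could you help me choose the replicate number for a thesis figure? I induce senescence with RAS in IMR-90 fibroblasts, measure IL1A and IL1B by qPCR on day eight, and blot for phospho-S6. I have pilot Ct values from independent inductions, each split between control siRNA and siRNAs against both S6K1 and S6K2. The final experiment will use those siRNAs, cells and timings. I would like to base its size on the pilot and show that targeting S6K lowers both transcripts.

The usual approach is to take the expected effect from knockdown data, and it fails when the next experiment substitutes an inhibitor. In RAS-senescent fibroblasts, LY2584702 shuts down S6 phosphorylation with only a slight fall in IL1A and IL1B, so a drug experiment sized from knockdown is underpowered. You are following knockdown with the same knockdown, which makes your pilot the right source. Go ahead as you proposed.

1. For each gene, subtract control ΔCt from knockdown ΔCt within each pilot induction. Call the mean difference δ and its standard deviation s.

2. Use about 9.5(s/δ)² + 3 pairs, rounded up. This gives 80% power per gene at two-sided α = 0.025.

3. Take the larger of the two answers, and add some margin if the pilot was small.

4. Run fresh inductions and confirm depletion by blotting for S6K1 and S6K2 themselves.

5. Analyze each gene with a paired t-test, and report the fold change with its confidence interval.

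You have no reason to substitute the slight effect expected of the drug.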